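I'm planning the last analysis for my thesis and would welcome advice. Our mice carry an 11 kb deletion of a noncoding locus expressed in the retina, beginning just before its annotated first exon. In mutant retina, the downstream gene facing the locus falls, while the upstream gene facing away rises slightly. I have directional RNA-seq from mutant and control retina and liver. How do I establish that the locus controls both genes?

Both changes could arise without the locus normally controlling either gene. Your deletion may have spared promoters while removing termination signals on each strand. An earlier start than annotated could send antisense RNA into the downstream gene, while an unnoticed RNA heading the other way could add reads to the upstream gene.

Spend most of your effort on retinal coverage tracks, because count tables conceal this. Load unique reads by strand for mutants and controls, include both genes, and make weak intergenic signal visible. Find where control transcripts actually begin and finish. For any whose finish was deleted but whose promoter remains, ask whether mutant coverage reaches a neighbor before dropping to background.

Test stranded counts between genotypes in retained windows on either side of the deletion. Then seek junction-crossing transcripts by de novo assembly and confirm them with long reads. If those promoters are silent in liver, changes there need another explanation, such as DNA effects or linked background.

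Should extensions appear, attribute the changes to the allele and leave normal control open. Showing that the extensions cause them would take a restored terminator.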